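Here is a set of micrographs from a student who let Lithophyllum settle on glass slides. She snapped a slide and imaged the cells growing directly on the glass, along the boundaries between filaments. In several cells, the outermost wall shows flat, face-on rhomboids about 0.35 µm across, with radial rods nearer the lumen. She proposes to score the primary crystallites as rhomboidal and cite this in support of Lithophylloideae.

Can she take the images at face value? Recall when a shape score goes astray in this genus. Someone photographs the perithallus, or often the epithallus, sees irregular grains, and assigns a granular type to a plant with regular plates in its hypothallus. The remedy then is to seek out the basal layer, or new growth over a buried conceptacle.

But her cells grew directly on the glass. They already are the primary hypothallus, and the plates are clear, correctly oriented and repeated across cells. She has no reason to hunt for conceptacles or make another fracture.

So she goes ahead. She writes "rhomboidal, primary hypothallus" and reports that this, with the radial secondary rods, supports Lithophylloideae. The ordinary limits apply. The shapes do not identify a species, and such plates are not known to be confined to that clade. Observations on how shape varies with tissue are also few, with mixed outcomes between labs, so when you do this yourselves, check the same layer in a sequenced reference. Her score stands as proposed.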